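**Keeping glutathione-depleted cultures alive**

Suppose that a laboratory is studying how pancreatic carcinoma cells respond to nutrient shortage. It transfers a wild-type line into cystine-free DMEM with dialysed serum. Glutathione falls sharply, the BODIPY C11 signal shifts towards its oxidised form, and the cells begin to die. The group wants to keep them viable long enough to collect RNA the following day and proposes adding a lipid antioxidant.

Before choosing a protective supplement, ask why glutathione is low. When GCLC has been deleted, pancreatic cancer cells die largely by apoptosis, with no build-up of lipid peroxides, and an antioxidant such as vitamin E misses the main cause. Such knockouts are cloned in fresh 3 mM reduced glutathione and 100 µM β-mercaptoethanol. Glutathione alone supports only brief growth, and its ethyl ester cannot be trusted to replenish them.

In this example, the cells are wild type and have been deprived of cystine. Their lipids are also becoming oxidised. This is the familiar route to ferroptosis, so the proposed approach is appropriate and the knockout recipe is unnecessary.

Add vitamin E at the medium change, taking 10 µM as a starting dose. Include starved cultures with vehicle alone, along with cystine-fed cultures with and without the vitamin. Reports on thiol-depleted cells vary between laboratories, so measure viability and lipid oxidation at the intended harvest time. If the vitamin suppresses oxidation and preserves survival, collect the RNA as planned.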